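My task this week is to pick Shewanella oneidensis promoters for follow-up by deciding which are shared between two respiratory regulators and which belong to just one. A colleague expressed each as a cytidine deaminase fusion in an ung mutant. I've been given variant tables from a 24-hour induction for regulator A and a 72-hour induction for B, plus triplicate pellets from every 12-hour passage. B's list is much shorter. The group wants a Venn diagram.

Before drawing circles, I need to know whether B was collected past its best. It is tempting to say that it had triple the time and so must have fewer targets. Yet edited fractions can turn downward across promoters after roughly 24 hours, even under steady induction and gentle transfers. Slower growth of edited cells is the probable reason. Shared sites could therefore be masquerading as exclusive to A.

I can't assume that timing for Shewanella, so I'll use the pellets. For both fusions, I'll Sanger-sequence several strong and weak known promoters throughout the series, recording each one's top edited base. Wherever an existing table misses the peak, I'll resequence the three peak pellets to around 100-fold coverage. Were the pellets unusable, I'd repeat B at 24 hours.

Then I'll intersect replicates, subtract parent, empty-vector and deaminase-only variants, and compare lists. Even at the optimum, a missing edit doesn't prove absence of binding, so any promoter I call exclusive needs a binding assay with both proteins.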